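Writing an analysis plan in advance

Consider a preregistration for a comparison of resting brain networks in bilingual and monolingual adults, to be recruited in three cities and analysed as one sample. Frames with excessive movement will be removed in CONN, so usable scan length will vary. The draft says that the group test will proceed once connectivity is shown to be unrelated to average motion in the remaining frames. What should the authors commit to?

The draft's criterion can be met while connectivity still varies with frame loss. If heavy scrubbing leaves noisier or biased estimates, an ordinary motion average would conceal that. The authors should commit to correlating denoised connections with mean motion, scrubbed count and proportion retained, against permutation nulls, in each city and pooled. They should prespecify exclusion for corrupted images, failed normalisation and retention below the whole sample's Q1 − 3 × IQR. The registered sequence should be to check, exclude, recheck all three measures, and only then compare language groups.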